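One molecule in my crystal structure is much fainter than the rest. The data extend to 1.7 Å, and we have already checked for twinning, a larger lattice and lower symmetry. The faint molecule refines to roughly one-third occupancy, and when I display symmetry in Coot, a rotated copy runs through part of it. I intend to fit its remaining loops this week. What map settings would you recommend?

Most people would drop to about 0.5σ and fit whatever appears. That displays both orientations together, so a loop can easily be traced into its mate's density.

Instead, calculate maps in a threefold supercell. Triple an axis that lets your symmetry operators generate a clash-free series of molecule, rotated molecule and empty site. For a, reindex as (3h, k, l), repeat the ordered chains at one and two old cell translations, and keep one faint molecule, all fully occupied.

Above all, complete the free-R column over the unmeasured reflections too, leaving old flags unchanged. REFMAC5 will then supply calculated terms for them, which pulls the densities apart. Fit your loops at about 1.5σ, recopying the ordered chains and refining with NCS restraints each round.

This map flatters the model, so rely heavily on stereochemistry. The approach is also untested much below 1.6 Å resolution.

When finished, discard the duplicates, restore the measured cell, and give the faint molecule and its solvent occupancy 0.33. Refine once against the original data, examine R-free and residual peaks, and deposit that version.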